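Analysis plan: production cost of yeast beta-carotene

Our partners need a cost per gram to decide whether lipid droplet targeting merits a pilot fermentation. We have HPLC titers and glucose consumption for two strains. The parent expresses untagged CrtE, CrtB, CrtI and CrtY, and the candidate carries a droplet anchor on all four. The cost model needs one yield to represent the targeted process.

Costing will wait until we know which strain should supply that yield. Droplet proteins appear to compete for limited surface, so the candidate could make far less than a strain with one anchor. Using its yield could lead us to reject a viable process.

1. We will anchor only CrtY, whose substrate, lycopene, strongly prefers oil. One version will face the cytosol and another will face inward.
2. We will repeat this for CrtI, which also has an oily substrate, and then try CrtE alone facing the cytosol.
3. We will verify location by microscopy and orientation by proteinase K protection.
4. Fusions that beat the parent will be paired and cultured alongside the best single fusion and the existing candidate.

The model will use grams of product per gram of glucose from the best confirmed strain. A combination qualifies only if it outperforms the best single fusion.

Evidence for a co-anchoring penalty is limited and varies among laboratories. We will therefore measure it in these cultures and apply no assumed correction.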